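# Testing engineered connexins for self-coupling

When designing connexins to dock only with a partner, expect that assays may disagree. Cx34.7(E214K E223K) can self-couple in Xenopus oocytes, yet shows no detectable self-coupling in HEK293FT cells or in indirect readouts from worms and mice. The oocyte positive rests on a single batch at one high dose. The systems agree that its partner, Cx35(K221E), couples with it and shows no self-coupling.

The cause is unknown. Oocyte proteins might restore docking, or high expression might reveal weak self-docking in any host. Whether the discrepancy extends to further variants, matched expression levels or paired recordings from mammalian neurons isn't established.

For mammalian applications, retesting before redesign is a workable approach.

1. Transfect separate HEK293FT populations with green- or far-red-tagged connexin, starting at 250 ng DNA. After 16–18 hours, co-plate overconfluent on fibronectin for 20–24 hours. Confirm membrane localization, since failed trafficking also gives negatives.

2. Score docking by flow cytometry as 100 × dual-labelled cells / all labelled cells, excluding doublets. Use six replicates and known incompatible pairs, expecting roughly 1–3% background. Test against self, partner, Cx36, Cx43 and your tissue's other connexins, since Cx37 and Cx31.3 can give intermediate scores.

3. Check self-docking at several doses, through and above intended expression, alongside wild-type, partner and negative controls. If positives fail, fix trafficking or the assay. If self-scores exceed background, try limiting expression, or redesign. If they stay at background, continue. If you cannot run this, rely on self-pairing controls in vivo at your intended dose.

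4. Confirm by dual patch clamp in Cx43/Cx45 double-knockout HEK293FT cells, with about ten pairs per condition and a self-coupling positive control such as Cx36. Label and select pairs alike in every transfected condition. Even intended partners couple at background rates unless both cells carry both labels, so selecting such pairs in only that group biases the comparison toward selectivity.

5. Hold both cells at −45 mV. Apply 200 ms steps from −160 to +70 mV to one while recording the other, then swap. Average both baseline-subtracted junctional currents over the last 50 ms at +70 mV, counting over 100 pA as coupling. Compare currents with untransfected knockouts using one-tailed rank-sum tests with false discovery rate correction. Expect about a fifth of knockout pairs to couple anyway, which can hide weak self-coupling.

6. In vivo, express each variant on both sides of the circuit. Compare with untreated animals and animals expressing the intended pair.

Redesign as usual when self-coupling persists in mammalian cells at the expression you need. If only the intended pair couples and alters the circuit, proceed within the expression range you tested.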